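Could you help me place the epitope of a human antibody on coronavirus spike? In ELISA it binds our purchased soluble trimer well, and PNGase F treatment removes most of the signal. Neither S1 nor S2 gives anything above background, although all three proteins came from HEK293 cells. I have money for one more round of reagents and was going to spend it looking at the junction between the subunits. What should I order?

Order the N-terminal and receptor-binding domains, and run them beside your existing proteins. An antibody can miss S1 yet bind strongly to a domain inside it, even when both come from HEK293 cells. How often this happens is unknown, so check directly.

If a domain binds, remove each of its N-glycosylation sites in turn, including those carrying complex glycans, and compare titrations with wild type. Repeat the damaging knockouts, singly and together, in soluble trimer. Until binding falls there too, you have only a lead, because fragments can offer glycans the antibody doesn't otherwise need.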